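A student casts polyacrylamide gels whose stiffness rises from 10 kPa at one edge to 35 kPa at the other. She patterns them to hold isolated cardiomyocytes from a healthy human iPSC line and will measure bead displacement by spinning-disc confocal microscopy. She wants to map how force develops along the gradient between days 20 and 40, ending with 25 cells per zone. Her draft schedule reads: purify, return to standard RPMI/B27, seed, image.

Question 1. Which change to her schedule matters most, and why?

She should drop the return to glucose and maintain the cells in lactate purification medium throughout. Glucose yields larger, more forceful cells at first, followed by weakening and earlier death. Because this is worse on stiff substrates, sharing one dish of medium does not cancel it, and she could credit stiffness alone with a decline that feeding helped cause. With lactate, force is more likely to rise slightly at the soft edge and level off at the stiff edge.

Question 2. What should she do at the bench?

From about day 12, she purifies for roughly four days in glucose-free RPMI 1640 containing glutamine, B27 with insulin and 4 mM sodium DL-lactate. That remains her medium, renewed every two days until day 40. At seeding, near day 17, she supplements it with 5 µM Y-27632 and 5% KnockOut Serum Replacement, removing both 24 hours later.

Her starting number equals her target divided by expected retention. With about one cell in three remaining, the soft zone needs around 75. Stiffer zones need a larger surplus, determined by a pilot. She logs each location and images on days 20, 30 and 40 with 1 Hz stimulation, checking for cells that beat faster, especially at the stiff edge.

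Question 3. How can she tell whether to trust the map?

For each cell she calculates F(day t)/F(day 20). She reports each zone's geometric mean, which suits roughly lognormal forces, together with retention, because the disappearance of feeble cells can pass for maturation. Findings on prolonged lactate are limited and inconsistent across labs, so she should also follow glucose-fed gradients to day 40 and compare every zone. A fatty acid medium or a disease line, especially a mitochondrial one, would need its own pilot.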